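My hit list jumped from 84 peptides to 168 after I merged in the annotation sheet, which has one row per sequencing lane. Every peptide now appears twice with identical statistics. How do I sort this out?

The merge duplicated your rows. Each peptide matched two annotation rows, almost certainly one per lane, so you still have 84 hits.

Go back to the list from before the merge. Reduce the annotation sheet to the columns you need, leaving out lane-specific ones such as lane number and file name, remove duplicate rows, and merge again. If you want the lane information, collapse it into a single field first. In pandas, use drop_duplicates() on the trimmed sheet and pass validate="many_to_one" to merge. In dplyr, use distinct() and then left_join() with relationship = "many-to-one". Either will raise an error if this happens again.

Check that you end up with 84 rows and 84 unique peptides. If some are still doubled, their annotations disagree between lanes, often through a typo or trailing space, so inspect those before discarding either row.

Statistics calculated before the merge are unaffected, but rerun anything computed from the doubled table, such as enrichment tests. It is also worth confirming that lanes from the same library were summed upstream, because treating them as independent replicates would make the p-values too small.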